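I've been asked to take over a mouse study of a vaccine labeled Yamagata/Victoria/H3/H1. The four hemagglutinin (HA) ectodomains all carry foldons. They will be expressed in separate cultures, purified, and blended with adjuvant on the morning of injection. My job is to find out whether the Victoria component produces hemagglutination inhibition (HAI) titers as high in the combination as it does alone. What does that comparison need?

Most people would start by comparing the blend with Victoria HA alone at the same Victoria dose, and that is right here.

The label makes me pause, because B HA can perform poorly in mice when an mRNA encodes it behind another antigen, including another B HA, in a foldon-linked chain. But these proteins come from separate cultures. Yamagata precedes Victoria only in the name, and each foldon belongs to a single kind of HA. No antigen is fused ahead of another.

I'll confirm the concentration and trimeric state of each preparation. Then I'll randomize mice to the blend, Victoria alone or adjuvant alone, keeping the adjuvant amount, injection volume and schedule constant. Before starting, I'll decide how large a titer difference would matter.

After the boost, I'll read coded sera against all four strains and calculate the ratio of Victoria geometric mean titers between the vaccine groups, with its confidence interval. That addresses the question directly, so I'll book the ordinary comparison with the proteins as designed.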